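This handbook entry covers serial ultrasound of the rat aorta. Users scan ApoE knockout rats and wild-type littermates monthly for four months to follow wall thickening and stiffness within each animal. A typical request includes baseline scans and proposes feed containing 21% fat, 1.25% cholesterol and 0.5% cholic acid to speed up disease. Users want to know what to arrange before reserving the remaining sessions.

Wall changes develop over months as poorly cleared lipoproteins enter arteries, so scans require long-term survivors.

1. Reject this Paigen formula. It can kill all knockouts within a fortnight, abruptly and apparently from pulmonary edema.
2. Prefer chow, because it already produces mild root lesions.
3. If you need more disease, pilot milder feed in a few knockouts for at least four weeks. Wild-type rats tolerate the harsh formula for months, so they cannot demonstrate safety.
4. Check breathing twice daily, euthanizing rats that struggle. Results vary between laboratories, so verify survival in your line.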